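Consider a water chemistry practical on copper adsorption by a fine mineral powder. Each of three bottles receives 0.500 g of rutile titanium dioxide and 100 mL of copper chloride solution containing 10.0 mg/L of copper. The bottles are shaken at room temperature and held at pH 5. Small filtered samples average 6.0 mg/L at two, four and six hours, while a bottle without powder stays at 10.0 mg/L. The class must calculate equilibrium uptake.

Before accepting a batch reading, ask whether the solid survives the solution. One that collapses or converts to another phase may take up metal rapidly and later return part of it. ZIF-8 in copper chloride can end up holding some 20–25% less than it did at 30 minutes. Not every laboratory finds this, so test it with a day-long time course if you work with that material.

The powder here is rutile, which is practically insoluble and keeps its structure at pH 5 and room temperature. There is no transformation to drive release, and the standard calculation applies.

1. Inspect the bottle without powder. Its concentration is unchanged, so losses to the walls, the filter or precipitation from the starting solution need no correction.
2. Choose the equilibrium concentration. The readings from two to six hours agree, which gives Cₑ = 6.0 mg/L.
3. Find the mass of copper removed. The concentration fell by 4.0 mg/L in 0.100 L, so the powder holds 0.40 mg.
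4. Divide by the mass of powder. In symbols, qₑ = (C₀ − Cₑ)V/m, where C₀ is the initial concentration, V is the liquid volume and m is the sorbent mass. The result is 0.40 mg / 0.500 g, or 0.80 mg/g.
5. Check the arithmetic against the copper supplied. Complete removal would give C₀V/m = 2.0 mg/g. The answer is 40% of that ceiling, matching the 40% fall in concentration.
6. Repeat the calculation for each bottle, and report the mean and standard deviation alongside the pH, temperature, dose and contact time.

The class can accept 0.80 mg/g as the uptake in equilibrium with 6.0 mg/L of dissolved copper. Any comparison with published values should use similar contact times and copper-to-sorbent ratios.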